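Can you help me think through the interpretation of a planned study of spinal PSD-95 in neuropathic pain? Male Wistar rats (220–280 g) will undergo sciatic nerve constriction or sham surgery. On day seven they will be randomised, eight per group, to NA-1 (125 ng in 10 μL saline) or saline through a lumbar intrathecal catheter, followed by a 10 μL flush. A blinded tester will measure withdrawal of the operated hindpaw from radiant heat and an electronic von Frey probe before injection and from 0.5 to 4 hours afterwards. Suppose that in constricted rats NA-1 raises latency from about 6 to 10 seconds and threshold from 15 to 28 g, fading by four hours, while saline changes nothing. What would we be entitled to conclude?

Both tests record a movement, so sedation or hindlimb weakness could raise latency and threshold without any relief of hypersensitivity. To explain this result, however, impairment would have to lengthen latency by two-thirds and nearly double threshold. The dose is only about 50 pmol, delivered locally, and NA-1 uncouples PSD-95 from NMDA receptor signalling while largely sparing synaptic transmission, making such impairment unlikely. The design also tests this directly: if the drug merely slowed movement, treated shams should withdraw later too. Unchanged sham responses, below the instrument cutoffs, would largely dispose of the concern.

A second possibility is an action of the cationic Tat carrier or binding to related PDZ proteins, which saline cannot control for. At roughly 5 µM before dilution in spinal fluid, nonspecific peptide effects are unlikely to explain so large a reversible change, although exclusive action on PSD-95 remains an inference.

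Provided the shams respond normally, the conclusion is that intrathecal NA-1 transiently reduces established thermal and mechanical hypersensitivity in male rats seven days after constriction. This supports a contribution of spinal PSD-95 interactions to maintaining that hypersensitivity. An inactive Tat peptide would strengthen the target assignment, and spontaneous pain remains unmeasured.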